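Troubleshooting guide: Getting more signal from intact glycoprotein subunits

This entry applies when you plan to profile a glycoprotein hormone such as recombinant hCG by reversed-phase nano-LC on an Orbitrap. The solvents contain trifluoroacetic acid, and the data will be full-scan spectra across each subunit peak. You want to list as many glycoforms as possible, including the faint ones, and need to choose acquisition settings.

Trifluoroacetic acid (TFA) in the solvents is the detail to notice. It forms adducts that divide the signal, lying n × 113.993/z above each parent, where n is one to three and z is the charge. Halving TFA raises signal but leaves them, as does blending it with difluoroacetic acid (DFA). In-source collision-induced dissociation works for some glycoproteins but can fail, although evidence of failure is limited to one setup.

**Remedy:** Try All Ion Fragmentation (AIF) at minimum energy. For hCG on an Exactive Plus, 10 eV lowers the adduct-to-parent ratio of abundant alpha glycoforms about tenfold. Other systems may differ.

**Check:** With column and source fixed, run one sample with no dissociation, in-source dissociation and AIF. Compare that ratio and parent intensity for strong, medium and weak glycoforms. Look for a shift towards fewer sialic acids, since AIF isn't proven to preserve proportions.

**Decision:** Use the mode that helps most without that shift. If adducts still interfere and you can accept partial subunit co-elution, keep AIF and replace all TFA with 0.05% DFA.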